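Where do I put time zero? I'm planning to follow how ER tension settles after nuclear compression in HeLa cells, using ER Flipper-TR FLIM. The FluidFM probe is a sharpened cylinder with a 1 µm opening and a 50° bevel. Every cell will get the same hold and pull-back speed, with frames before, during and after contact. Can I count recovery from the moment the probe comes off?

Yes, count from withdrawal.

The case in which that goes wrong is deep nuclear indentation with a pyramid. In HeLa cells, pulling a pyramid away sends lifetime above its in-contact value in the ER, at the envelope and at the contact site. A recovery curve starting there would treat a further increase as relaxation.

You are using a sharpened cylinder. With that shape, lifetime holds steady or drops a little on withdrawal, which is why it suits recovery measurements. You have no need for a second probe or a delayed time zero.

Process the frames normally. Fit a two-exponential reconvolution with the short component fixed within each image, and follow the long component. Keep the ER mask apart from the envelope and contact site, since those regions are loaded differently. When writing up, remember that cylinders deform the nucleus more than pyramids and puncture at lower force, so don't take intact membranes for granted.

Go ahead and plot each cell's ER lifetime, relative to its baseline, against time since withdrawal.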